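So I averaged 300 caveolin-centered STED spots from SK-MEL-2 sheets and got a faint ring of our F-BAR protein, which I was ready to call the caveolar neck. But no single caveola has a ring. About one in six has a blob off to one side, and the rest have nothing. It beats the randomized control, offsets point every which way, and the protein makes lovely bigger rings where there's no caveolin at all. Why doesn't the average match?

The ring is almost certainly made by the averaging. Blobs at a similar distance from the center but at random angles smear into a circle when stacked, and yours would be built from only about fifty of the 300 spots. Beating the randomized control supports proximity, but says nothing about shape, so I wouldn't call it a neck.

My best bet is that those blobs belong to neighboring structures. The bigger rings without caveolin could well be clathrin-coated pits, where several F-BAR proteins assemble, and a caveola beside one would pick up signal on one side. Caveolae often adjoin pits, and randomizing destroys that adjacency, so protein on a pit rim can beat your control. Less likely, the protein forms a real but asymmetric or transient patch on some caveolae, or labeling is so sparse that you see only part of a neck. Your complete rings elsewhere argue against poor labeling, although necks may be less accessible. One in six could fit either a neighbor or a real partner on a subset of caveolae.

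The quickest test uses the images you have. Reopen those fifty spots in wider crops and see whether the blobs are parts of larger rings, then measure their distances from the caveolin centers. Neck protein should lie within roughly 50 nm, allowing for antibodies, whereas 100 nm or more suggests a neighbor, though a touching pit rim can come closer. Rotating each crop to put its blob on the same side can reveal that neighbor, but treat the random control identically, because alignment itself creates a spot.

Next, add clathrin or AP-2 as a third color in the same sample. Score each caveola for a blob, and repeat the average without those within about 150 nm of a pit edge, varying this rough cutoff. Use local shifts of a few hundred nanometers to estimate chance, remembering that they can't exclude a neighbor either. If the blobs occur only beside pits and the ring vanishes, you have your likely explanation. If close blobs remain away from clathrin, compare them with EHD2 as a neck marker, and fall back on correlative platinum replica EM to identify the structure, since STED alone can't reliably tell neck from bulb.

For now, report that about one in six caveolin spots has an adjacent punctum, and show individual examples beside any average.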